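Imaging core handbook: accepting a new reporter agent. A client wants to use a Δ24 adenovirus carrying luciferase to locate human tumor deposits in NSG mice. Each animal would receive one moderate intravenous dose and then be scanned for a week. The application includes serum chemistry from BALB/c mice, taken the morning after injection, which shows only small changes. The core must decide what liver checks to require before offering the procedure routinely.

Require enzymes from NSG mice at about 12 hours and again at 48–72 hours. A next-morning sample captures the phase associated with capsids killing Kupffer cells. It precedes the injury linked to hepatic viral gene expression, which with some Δ24 vectors in NSG mice is severe enough to require euthanasia.

1. Have the client pilot 6, 12, 24, 48 and 72 hours against vehicle. Reports conflict, and whether strain or backbone explains this is unknown, so BALB/c results may not transfer.
2. Fix humane endpoints beforehand. Observe at 10–30 minutes for fleeting prostration, then follow weight and condition through the scanning week, because decline can be delayed.
3. Log particle dose beside infectious units to document capsid exposure.
4. Assay ALT, AST and LDH, since ALT alone can understate the early response.
5. Compare doses with vehicle at each time by ANOVA and Dunnett's test, because pooling times can hide a brief rise.
6. Accept the procedure only when both windows and the clinical observations are satisfactory.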